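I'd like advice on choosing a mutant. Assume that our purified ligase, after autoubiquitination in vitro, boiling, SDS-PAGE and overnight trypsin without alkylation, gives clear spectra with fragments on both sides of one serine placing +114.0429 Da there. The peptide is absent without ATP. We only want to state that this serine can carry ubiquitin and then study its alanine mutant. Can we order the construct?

Yes, you can. Loss of serine-linked ubiquitin during heating or a long digest near pH 8 becomes a concern when a site fails to appear, or when you want to know how much of the protein was modified. Your fragments already locate diglycine on the serine, so enough survived to answer your question, and you are making no claim about occupancy or other residues. The routine preparation has done its job. Show the annotated spectrum, report the serine as an attachment site in vitro, and order the alanine mutant.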